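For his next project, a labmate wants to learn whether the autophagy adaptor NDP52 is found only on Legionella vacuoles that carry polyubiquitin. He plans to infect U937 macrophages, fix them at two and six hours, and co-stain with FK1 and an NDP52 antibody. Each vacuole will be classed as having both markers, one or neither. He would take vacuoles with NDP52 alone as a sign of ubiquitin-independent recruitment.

The conclusion depends on FK1-negative vacuoles in U937 cells, a line in which laboratories have had different experiences. Intact staining usually works, but one group mentions, without showing data, that bright cytosol hid the signal until vacuoles were isolated. Nobody knows why the accounts differ. If rings were hidden in his cells, vacuoles with both markers would be filed under NDP52 alone, creating the very result he finds interesting.

I recommend this sequence.

1. Infect parallel coverslips with wild-type and translocation-defective dotA bacteria for 1–2 hours. These are the positive and negative controls for polyubiquitin.
2. Stain the cells intact under the planned conditions. Include a secondary-only coverslip, along with single-antibody samples to detect crossover between channels.
3. Acquire every sample with the same settings, keeping both cytosol and vacuoles below saturation.
4. Look for well-defined wild-type rings and next to none with dotA. If that is the pattern, keep the intact preparation. Isolation is then merely an optional cross-check that takes extra handling and may lose fragile vacuoles.
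5. Otherwise, find the fault. A bright secondary-only coverslip requires changes to blocking or imaging. A dim cytosol with no rings calls for checks of FK1, permeabilization and infection.
6. If background that depends on FK1 obscures the wild-type rings, try staining vacuoles from a postnuclear supernatant, with both infections processed identically. Verify that NDP52 staining survives the procedure too.
7. Once the controls separate, score at least 100 vacuoles per replicate at each time, judging the two channels independently. Compare the NDP52-positive fraction among vacuoles with and without detectable polyubiquitin.

If neither preparation separates the controls, polyubiquitin status cannot be assessed, and neither can its relationship to NDP52. I would approve the project with these controls added, and have him classify vacuoles in intact cells as soon as they pass.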